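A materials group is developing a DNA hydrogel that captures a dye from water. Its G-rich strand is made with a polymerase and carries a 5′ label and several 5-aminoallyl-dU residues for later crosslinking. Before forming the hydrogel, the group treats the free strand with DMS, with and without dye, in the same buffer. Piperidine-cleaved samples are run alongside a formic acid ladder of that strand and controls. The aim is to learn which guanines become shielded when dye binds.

Count every aminoallyl-dU (X) as an expected band in both the ladder and the DMS lanes, and then measure shielding only at guanines.

**1. How should the group assign the bands, and why does the familiar reading fail?**

They should list A, G and X for the formic acid lane, and G and X for the DMS lanes. A cut at position n produces a labelled fragment n−1 nucleotides long. Because very short products can be lost, they should locate a characteristic cluster and number from there. A band prominent only in the acid lane is A. One also present in the dye-free DMS lane is G or X, as determined from the known sequence.

Although X pairs like thymine, it does not share thymine's silence in these reactions. Passing three unrecognised X bands on the way up a DMS lane would place the next assignment three guanines too far toward the 3′ end.

**2. How is the effect of the dye calculated?**

After confirming that most DNA remains full length, they should subtract background and express each band as a fraction of its lane's total signal. Protection at each guanine is 1 − (fraction with dye / fraction without dye). X bands get a separate mark and no score, as they do not measure access to guanine N7. Including a persistent X band with an adjacent shielded tract would understate its protection. Shielding may reflect either direct binding or folding induced by the dye.

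**3. How can they verify the assignments?**

The resolved ladder bands should equal the number of A, G and X residues in that region. A clean piperidine-only lane cannot exclude X cleavage in treated samples. A better test is the same sequence made with thymine, whose pattern should lack the X bands. This is worthwhile because the supporting evidence is slight and qualitative. Once the amines have been crosslinked, the group should check again, since conjugated residues may behave differently.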